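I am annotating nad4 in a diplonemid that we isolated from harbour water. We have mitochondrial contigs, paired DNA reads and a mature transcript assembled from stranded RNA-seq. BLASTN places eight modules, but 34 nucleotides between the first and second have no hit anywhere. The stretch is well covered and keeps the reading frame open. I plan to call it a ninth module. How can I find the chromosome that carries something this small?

Look first beside modules 1 and 2. Diplonemid module ends can carry such dense A-to-I and C-to-U editing that BLASTN stops early, even with a smaller word size. An edited end would also give good coverage and an open frame.

In transcript orientation, extract about 50 genomic bases after the first match and 50 before the second. Recode G as A and T as C in both flanks and the transcript, then continue each alignment without gaps. Either neighbour, or both, may supply your 34 nucleotides.

Restore the original letters and require the differences to be genomic A to cDNA G, or genomic C to cDNA T. With equal base frequencies, L recoded bases match by chance with probability 0.5^L, so a few bases prove little. Leftover junctional Ts may be appended uridines.

If the extensions fit, enlarge those modules, record the edits and keep the count at eight. Exclude genomic variants with your DNA reads, and remap the RNA with an editing-tolerant aligner to find precursors linking module body, stretch and unprocessed flank. If neither fits, search all contigs and raw DNA reads with the same recoding, leaving the stretch unassigned until you locate it.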